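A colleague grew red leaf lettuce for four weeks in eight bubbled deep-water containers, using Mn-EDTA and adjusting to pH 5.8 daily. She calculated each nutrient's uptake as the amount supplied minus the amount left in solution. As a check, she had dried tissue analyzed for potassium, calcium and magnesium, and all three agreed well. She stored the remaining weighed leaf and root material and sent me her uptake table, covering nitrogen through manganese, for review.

The check supports those three elements, but it does not validate the manganese row. Manganese can leave solution without turning up in the crop while other nutrients balance, even with her chelate and pH. The gap is negligible in some systems and exceeds half in others, so her figure could be right or more than double the true uptake.

I asked her to submit the stored material for manganese, keeping young leaves, mature leaves and roots apart. She should multiply each concentration by that tissue's full harvest dry mass and add the products. That sum belongs in the table.

She can then compute recovery as (tissue uptake + final concentration × final volume) / total input, using analyzed fresh solution and counting refills and acid additions. If manganese alone falls below about 90%, the remainder should be described as unaccounted for. Calling it root storage would be unjustified, as roots can hold little even when the gap is large. An acid rinse of the containers might help locate it.

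Until the assays return, her current value should stay undiscounted and be marked "at most."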